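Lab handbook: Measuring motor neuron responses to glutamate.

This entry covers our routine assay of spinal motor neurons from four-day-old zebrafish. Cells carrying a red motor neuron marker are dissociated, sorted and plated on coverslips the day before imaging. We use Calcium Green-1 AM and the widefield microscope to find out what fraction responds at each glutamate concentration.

1. Apply dye directly to the coverslip. In whole larvae, selective loading calls for an hour on skinned, intact muscle, because axons probably provide entry and an opened cord might admit dye to interneurons. These cells are already isolated and sorted, so neither concern applies.
2. Use the normal culture loading time, since dye reaches the somata directly.
3. Rinse and allow time for ester cleavage, which makes the indicator responsive to calcium.
4. Record a baseline before adding glutamate, so that each cell has its own reference for ΔF/F.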